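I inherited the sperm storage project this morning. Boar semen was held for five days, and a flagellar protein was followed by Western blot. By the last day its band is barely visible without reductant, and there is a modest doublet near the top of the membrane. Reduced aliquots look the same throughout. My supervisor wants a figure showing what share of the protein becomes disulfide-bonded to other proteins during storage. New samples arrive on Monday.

My first impulse is to plot the missing signal as bonded protein. But that modest doublet hardly accounts for it. What if most of the protein never moved, and oxidation just stops the antibody from seeing it? The reduced aliquots would look exactly the same. Dividing the doublet by the lane total would mislead me too. Masking rests on thin evidence from a single protein, so I need to look directly.

That means a diagonal gel, with reduction after separation. I'll block before lysis (100 mM N-ethylmaleimide, five minutes), add ladder, and slowly run fresh and stored samples unreduced in duplicate. One set gets blotted. I'll bathe the other lanes in 500 mM DTT for 15 minutes at 65 °C, checking that recovery has plateaued, then rerun them crosswise under reducing buffer and blot.

Using unsaturated spots at monomer height, I'll divide off-diagonal signal by off-diagonal plus on-diagonal signal. That is my share, though only roughly, since large assemblies may never enter the gel. I also need a known disulfide dimer as a control, and reduced samples with and without blocker.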